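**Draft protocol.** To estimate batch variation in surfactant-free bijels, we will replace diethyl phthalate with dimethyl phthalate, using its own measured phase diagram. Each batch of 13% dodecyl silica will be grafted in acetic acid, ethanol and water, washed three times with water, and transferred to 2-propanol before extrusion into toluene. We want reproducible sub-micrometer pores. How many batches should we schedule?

**Comments.** A new oil shifts the critical composition, but your phase diagram covers that.

Replication, however, presumes a suitable starting state, and yours is whatever rinsing leaves behind. Such a state can outlast a solvent exchange, so that every replicate repeats the same bias.

Your particles will leave water near pH 3. With diethyl phthalate, that gives pores about tenfold coarser than pH 8 does, by an unexplained route that contact angles barely register. I suspect the same with your oil, in which case you would spend the schedule characterizing the wrong structure. Settle the pH before the batch count:

1. Wash pilot batches at 13% and 17% grafting.
2. Keep an unadjusted portion of each, and take others to pH 7 and 8 in water with 0.1 M NaOH.
3. Exchange twice into 2-propanol, cast, and compare pores across the whole radius.
4. Make three independent batches at the best combination, matching their measured aqueous pH, and use their scatter to size the full series.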